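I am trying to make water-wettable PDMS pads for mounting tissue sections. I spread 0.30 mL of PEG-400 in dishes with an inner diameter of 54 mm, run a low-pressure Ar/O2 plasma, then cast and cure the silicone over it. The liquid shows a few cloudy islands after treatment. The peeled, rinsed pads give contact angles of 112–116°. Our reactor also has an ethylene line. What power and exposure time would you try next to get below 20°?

Leave those settings alone until you have thinned the PEG. On a 22.9 cm² floor, 0.30 mL is about 130 μm deep, and you need 20–30 μm. The skin buckles, with troughs reaching roughly 20–50 μm downward. In a shallow layer they can probably stand on the dish and bear the silicone. In yours, the skin likely breaks and sinks, leaving you to measure ordinary PDMS.

1. Treat the empty dish with Ar/O2 plasma so the PEG will wet it, and record its weight.
2. Flood the floor with about 2.3 g of PEG.
3. Prop the dish with its opening facing downward at about 35° and drain it under vacuum for 60 minutes. This degasses the liquid too. A few minutes of draining will leave too much.
4. Weigh it again. With m as the remaining PEG in grams, depth in micrometres is 10,000 × m/(1.123 × 22.9). You want about 51–77 mg. Liquid on the wall makes the result read high. Adjust the draining time until you reach that range.
5. Apply the plasma. Ar/O2 alone leaves patchy skins even at the proper depth, so for even pads use argon, then about 200 nm of ethylene plasma polymer, then argon again.
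6. Look for a closed, matte skin. If it is clear or has only cloudy islands, drain the next dish longer.
7. Cast, cure, peel and rinse. Measure several spots, expecting about 0–20°, and look for PEG infrared bands near 2860 and 3100–3650 cm⁻¹.

Use the pads within a week if you can, because angles climb to around 50–70° over months. Support from the floor is an inference, and the depth boundary is only roughly known, so record each dish's weight alongside its angles to find the working range in your reactor.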